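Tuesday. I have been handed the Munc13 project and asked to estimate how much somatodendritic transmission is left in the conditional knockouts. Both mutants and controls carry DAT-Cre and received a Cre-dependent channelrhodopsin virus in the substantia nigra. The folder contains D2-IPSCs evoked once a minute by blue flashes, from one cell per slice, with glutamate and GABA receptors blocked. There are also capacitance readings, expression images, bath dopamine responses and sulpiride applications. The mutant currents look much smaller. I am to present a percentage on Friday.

Ordinarily I would divide the mutant amplitude by the control amplitude, and the weakness of that ratio is that it counts any input the deletion spared. With a stimulating electrode, norepinephrine axons contribute D2 current, sometimes about half of what a mutant has left. In that case I would want both genotypes compared in the α2 agonist UK14,304, followed by reversal with idazoxan.

These responses were evoked by light, though, and the opsin is confined to DAT-expressing neurons at the injection site. The flashes do not drive norepinephrine axons. There is no such contribution to remove, so the plain ratio is appropriate and I have no reason to request additional drug experiments.

Here is what I will do.

1. I will look through the images for comparable opsin expression, since poorer expression in mutants could masquerade as poorer release. I will also confirm that the light settings match.
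2. For each cell, I will take three stable sweeps from at least five minutes after break-in and average their peaks. Healthy cells with tiny responses stay in, because dropping them would flatter the mutants.
3. I will check that sulpiride abolished the responses, confirming that I am measuring D2 currents.
4. I will divide the bath dopamine currents by capacitance and compare genotypes. If they are similar, reduced postsynaptic sensitivity is an unlikely explanation.
5. I will reduce the cells to one mean per mouse, then compute 100 × the mean of the mutant mice / the mean of the control mice.
6. I will bootstrap whole mice within each genotype to get a confidence interval.

Friday's slide will call this the percentage of light-evoked D2 transmission remaining. I cannot assume that it equals the percentage of dopamine released, as the relationship may be nonlinear. Nor will a leftover current prove that release can proceed without Munc13, given that the cells may still contain some.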